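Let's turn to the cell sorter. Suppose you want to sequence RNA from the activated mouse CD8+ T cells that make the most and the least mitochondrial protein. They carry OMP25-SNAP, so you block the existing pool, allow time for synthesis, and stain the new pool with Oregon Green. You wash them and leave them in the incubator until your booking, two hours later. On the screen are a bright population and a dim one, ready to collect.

What would be in that dim tube? It would be enriched for cells that clear mitochondria quickly. Nearly all these cells label at first, but some then send the label to lysosomes, fading within an hour and forming their own population by about two. Everyone waited equally long, but everyone did not fade equally fast.

To sort on synthesis, finish labeling as your booking starts. Wash two or three times in cold buffer, skip even the customary warm half hour, and sort at once from a chilled tube. Check that the signal clearly exceeds tag-negative and freshly blocked cells, because free dye may linger.

Meanwhile, keep spare aliquots at 37°C with vehicle or 20 nM bafilomycin A, added straight after labeling. Read them at 30, 60 and 120 minutes. Subtract the matching tag-negative median from each subset's median, then divide by its corrected starting value to get retention. Late dimming that bafilomycin reduces means clearance, though you cannot tell acid quenching from destruction.

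And if you actually want to sort on turnover? Then rest them for at least two hours on purpose.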